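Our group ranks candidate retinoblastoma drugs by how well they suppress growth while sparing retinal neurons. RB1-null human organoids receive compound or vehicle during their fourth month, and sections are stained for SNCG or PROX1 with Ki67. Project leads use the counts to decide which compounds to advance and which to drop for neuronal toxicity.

1. Before ranking, restain with a nuclear dye, Ki67, one lineage marker and a cone marker on each section. Tumor-like cone precursors can carry SNCG and PROX1, so a drug that kills them can appear to destroy neurons. Extra neuronal markers may share this fault.

2. Validate the cone marker on normal and untreated mutant organoids, since this procedure lacks benchmarking. It must label tumor and spare neurons. If RXRγ marks normal ganglion cells, try CRX or OTX2.

3. Classify individual cells in z-stacks, because neighbors overlap. Only lineage-positive, cone-negative cells qualify as candidate neurons. Log double-positives separately, and score Ki67 in both groups.

4. Divide double-positives by all lineage-positives for each antibody and treatment, because drugs may change this contamination.

5. Examine cycling candidates with a VSX2 panel, since losing progenitors could also resemble losing neurons.

6. Judge neuronal sparing from candidates per organoid relative to vehicle, because tumor shrinkage alone raises neuronal percentages. Do not reject a compound for a decline confined to double-positive cells.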